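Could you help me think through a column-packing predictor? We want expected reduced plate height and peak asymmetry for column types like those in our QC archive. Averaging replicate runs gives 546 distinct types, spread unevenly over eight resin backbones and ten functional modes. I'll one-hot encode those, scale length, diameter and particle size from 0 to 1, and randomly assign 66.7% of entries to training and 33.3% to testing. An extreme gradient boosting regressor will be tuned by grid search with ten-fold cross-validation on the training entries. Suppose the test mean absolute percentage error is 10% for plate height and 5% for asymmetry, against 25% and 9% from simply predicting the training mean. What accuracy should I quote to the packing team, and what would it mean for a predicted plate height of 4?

The meaning of the error starts with what a QC run measures. A small tracer molecule typically enters through the injector, passes between and into the beads, and reaches the detector within minutes, chemically unchanged. Its arrival time reflects the bed as it stood that day, together with the test plumbing. It never encounters the later shipping, storage or fouling of that column. Because runs are then averaged, the model predicts a column type's mean QC result. Individual columns will scatter more widely, but the type mean is the stated target, so this limits the wording without undermining the estimate.

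A lucky split is the next concern. The test set holds about 182 types, against 364 for training, and plays no part in tuning. If the absolute percentage errors have a spread similar to their mean, the standard error is roughly 0.7 percentage points for plate height and 0.4 for asymmetry. Another split might move the results by a point or two, whereas erasing the advantage over the baseline would take 15 and 4 points respectively. Luck is an implausible explanation. Close relatives in the training and test sets are also legitimate, since future queries will resemble the archive.

Uneven coverage matters more locally. Common backbones and modes dominate the average, so a rare chemistry could be predicted less well without moving the overall figure much. Such predictions should be marked as thinly supported.

The accuracy to quote is an average error of about 10% for reduced plate height and 5% for asymmetry on held-out column types like those in the archive, compared with 25% and 9% from guessing the mean. A predicted plate height of 4 means that the type's average QC value will typically differ by about 0.4, suggesting roughly 3.6 to 4.4. That is a typical miss, and a substantial minority of types will fall outside it, so it should not serve as a 95% interval or a release limit for single columns.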